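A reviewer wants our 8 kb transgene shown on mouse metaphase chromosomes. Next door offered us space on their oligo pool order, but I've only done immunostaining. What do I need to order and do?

I'd skip the pool for a multicopy insert and nick-translate your transgene plasmid. Eight kb accommodates only about 150 to 200 oligos, while plasmid probe is cheap and usually works well on the multicopy arrays produced by pronuclear injection.

Order a nick translation kit, digoxigenin-dUTP, fluorescent anti-digoxigenin, mouse Cot-1 DNA, salmon sperm DNA, colcemid, formamide, dextran sulfate and 20× SSC. You'll also need KCl, methanol, acetic acid and DAPI mountant.

- Grow ear fibroblasts or stimulated splenocytes from a carrier and a wild-type control. Add colcemid at 0.1 µg/ml for about an hour for splenocytes, or three for fibroblasts.
- Swell in 0.075 M KCl for 15 to 20 minutes at 37°C, fix three times in fresh 3:1 methanol and acetic acid, drop onto slides and age overnight.
- Label 1 µg of plasmid, checking on a gel for fragments of 200 to 500 bp.
- Per slide, precipitate 50 to 100 ng of probe with 2 µg Cot-1 and 10 µg salmon sperm DNA. Dissolve in 10 µl of 50% formamide, 10% dextran sulfate and 2× SSC. Denature for five minutes at 75°C and preanneal for 20 at 37°C.
- Denature slides in 70% formamide with 2× SSC at 70°C for two minutes, dehydrate through cold ethanol and hybridise under a sealed coverslip overnight at 37°C.
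- Wash at 42°C in 50% formamide with 2× SSC, then in 2× SSC. Block and detect as for immunostaining.

Score about 20 metaphases, looking for paired sister-chromatid dots at a consistent position, on one homologue in a hemizygote. Mouse chromosomes look alike, so naming the chromosome is best done with a second-colour BAC or paint.

Check copy number by qPCR first. A single 8 kb copy is difficult and may need tyramide amplification or a cytogenetics core. If the reviewer really wants the insertion site, ask whether targeted long-read sequencing would satisfy them.

For a single copy, the pool is also worth trying. Order transgene-specific 42-mers with a different 35 nt tail at each end, amplify with dye-labelled tail primers and column-purify. Denature and hybridise the product together with four secondary oligos carrying that dye at both ends: both tail sequences and both reverse complements, minus the two bases beside the 42-mer (1 µl of a 10 µM premix per slide). Both PCR strands bind the target, so it takes four to cover every tail. Sensitivity in mouse is uncertain, so check against your wild-type control.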